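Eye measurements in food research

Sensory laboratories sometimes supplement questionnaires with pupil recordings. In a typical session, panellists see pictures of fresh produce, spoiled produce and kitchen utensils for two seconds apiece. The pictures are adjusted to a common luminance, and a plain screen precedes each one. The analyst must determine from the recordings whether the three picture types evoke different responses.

Calculate mean change from baseline over the whole exposure. Although the first second is often dismissed as a reflex to light, luminance-matched categories may diverge after only 350-500 ms, and late scoring can mistake narrowing and recovery for simple widening.

Add the fitted slope of diameter against time at roughly 400-650 ms, compared within panellists. A downward slope identifies constriction. Verify this tentative interval by piloting your display.

Mottled, spoiled food also differs in colour, contrast and fine detail, so test abstract controls sharing those features before inferring a perceptual cause.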